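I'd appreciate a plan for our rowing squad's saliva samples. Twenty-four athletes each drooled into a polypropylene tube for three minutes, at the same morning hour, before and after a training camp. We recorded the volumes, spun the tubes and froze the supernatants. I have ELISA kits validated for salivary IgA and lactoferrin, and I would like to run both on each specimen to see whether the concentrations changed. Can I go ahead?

Yes, run both assays on each specimen. Swabs and pads can retain particular proteins, so saliva collected with them needs each analyte's recovery checked against a no-absorbent control. Your athletes drooled directly into tubes, which leaves no absorbent to test. Thaw the samples, dilute them as each kit directs, and assay them in duplicate, keeping each athlete's two samples on one plate. Read concentrations from the standard curves and correct for dilution. Then analyse the paired log concentrations for each protein, reporting the after-to-before ratio with its confidence interval.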